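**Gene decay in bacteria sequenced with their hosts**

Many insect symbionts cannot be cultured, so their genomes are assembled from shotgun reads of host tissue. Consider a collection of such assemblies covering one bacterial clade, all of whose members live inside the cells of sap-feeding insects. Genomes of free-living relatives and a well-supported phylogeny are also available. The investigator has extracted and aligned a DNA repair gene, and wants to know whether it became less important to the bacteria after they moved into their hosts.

The appropriate test is RELAX, applied both to the clade and to its major parts. It fits ω(test) = ω(reference)^K, where ω is dN/dS. Values of K below 1 indicate relaxation, and values above 1 indicate intensification.

A single run forces every symbiont branch to share one K. Yet bacteria with the same lifestyle need not experience the same selection. One lineage may dominate the fit and yield convincing intensification while another is significantly relaxed. How often this happens is not established, so check it in your own data.

1. Map premature stops and frameshifts onto the tree, verifying them against the reads. Unshared mutations suggest independent losses. Retain alignable pseudogenes with their disrupted codons masked.
2. Before testing, define subclades from the deepest well-supported splits, even if every copy is intact. Avoid groups of only a few short branches.
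3. Obtain a provisional result for the entire clade.
4. Test each subclade, with its internal branches, against the same free-living reference. This is the decisive step. Specify the reference explicitly and leave the other symbionts unlabelled, so that they stay out of it. Correct for multiple tests.
5. Compare the K estimates. Agreement in direction justifies the pooled summary. Conflict calls for separate reporting, with no clade-wide claim. Confirm a suspected driver by repeating the pooled run without it.
6. Check the results against the mutation map and branch-model dN/dS. Intensification in a group with pseudogenes suggests mixed regimes or misalignment. Rerun without the pseudogenes to learn whether intact copies are also relaxed.
7. Apply the same partitions to related repair genes to judge whether the effect is gene-specific.

Smaller groups have less power, so a nonsignificant result is inconclusive. Relaxation also occurs in working genes and does not prove loss of function. Where a copy is too eroded to align, rely on its inactivating mutations.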